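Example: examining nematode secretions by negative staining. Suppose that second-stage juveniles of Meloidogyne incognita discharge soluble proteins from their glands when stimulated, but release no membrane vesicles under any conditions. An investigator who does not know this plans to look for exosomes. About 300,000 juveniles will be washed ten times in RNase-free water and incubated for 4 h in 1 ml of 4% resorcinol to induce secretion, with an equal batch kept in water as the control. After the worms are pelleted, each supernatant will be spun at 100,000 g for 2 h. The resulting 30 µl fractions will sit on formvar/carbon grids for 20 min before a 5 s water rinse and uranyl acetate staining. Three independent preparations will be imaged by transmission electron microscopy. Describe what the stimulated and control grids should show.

I start from what negative staining detects: anything that excludes or pools uranyl stain, whether or not it has a membrane. With no vesicles released, could something else give convincing round profiles?

Resorcinol is my first candidate, since only the stimulated sample contains it, at about 0.36 M. To mimic exosomes, it would have to leave many particles of roughly 30 to 150 nm. But it is a small, extremely water-soluble molecule that will not pellet, and even a brief rinse should remove most of it. Four hours in plain water should produce little oxidised polymer. I would expect occasional residue or uneven staining at most.

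Secreted protein could also aggregate in this phenolic solution and sediment. Some clumps may look rounded, but they should be mostly irregular and lack a continuous membrane rim. Most protein that stays soluble will remain in the supernatant.

I therefore expect neither set of grids to show a convincing exosome population. Stimulated grids will probably carry more granular or amorphous protein, while controls should be fairly bare, with stray debris on both. A worm-free resorcinol sample processed identically would help identify any ambiguous round objects.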